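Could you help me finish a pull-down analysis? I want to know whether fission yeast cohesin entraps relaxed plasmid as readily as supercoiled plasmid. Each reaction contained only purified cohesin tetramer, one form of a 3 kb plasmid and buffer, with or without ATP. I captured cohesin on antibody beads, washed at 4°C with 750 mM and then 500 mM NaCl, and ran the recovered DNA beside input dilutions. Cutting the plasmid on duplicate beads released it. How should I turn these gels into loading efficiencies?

Divide the DNA recovered after your cold washes by the input of the same plasmid form, correcting for the fraction of each sample on the gel. Relaxed and supercoiled DNA can stain differently, so read each against its own input dilutions, using unsaturated bands.

Cold washes can overstate loading when cohesin and its loader together enclose DNA in a gripping intermediate, which builds up if ATP hydrolysis is blocked. That state also releases linearized DNA, and it takes a long incubation in warm, concentrated salt to clear it. However, the loader forms one wall of that enclosure, and your reactions contain no loader. The intermediate cannot form, so your washes and cutting control support the usual reading of topological entrapment.

Go ahead with the gels you have. Report percent of input with and without ATP for each plasmid form, and subtract to obtain the ATP-dependent part. Check that cohesin capture was similar across samples, and compare the two forms over independent reactions, since loading by cohesin alone tends to be weak.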